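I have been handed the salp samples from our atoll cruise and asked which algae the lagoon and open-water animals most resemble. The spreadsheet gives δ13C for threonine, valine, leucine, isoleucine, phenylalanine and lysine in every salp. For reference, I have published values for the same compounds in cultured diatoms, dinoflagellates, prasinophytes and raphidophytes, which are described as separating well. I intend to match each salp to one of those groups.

Can I rely on the published separation? I would doubt it if matching the files cost me an amino acid, especially isoleucine, because diatoms and prasinophytes can overlap without it. But every salp has isoleucine and the other five, so I am using the very panel that separated the cultures.

I will go ahead as planned. I will subtract each sample's six-acid mean from its values, drop one redundant centred column, fit and cross-validate a linear discriminant analysis on the cultures, and assign the salps, reporting which cluster each resembles and how closely.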